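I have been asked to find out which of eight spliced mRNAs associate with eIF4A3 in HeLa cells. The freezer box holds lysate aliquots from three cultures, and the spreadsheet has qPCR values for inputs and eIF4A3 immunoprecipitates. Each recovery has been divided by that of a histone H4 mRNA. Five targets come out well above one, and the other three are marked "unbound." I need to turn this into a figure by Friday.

Those three "unbound" calls could be wrong. Intronless mRNAs crosslink weakly to eIF4A3 and Casc3 as a class, so if H4 sits threefold above background, I am understating every enrichment threefold. I will split fresh aliquots into input, eIF4A3 IP and matched IgG IP, then divide specific percent input by IgG percent input for each amplicon. H4 becomes a comparison transcript. Reports are mixed, and some intronless RNAs look negative in qualitative assays, so my bias could be negligible. I will call H4 negative only if it stays near IgG and is unaffected by confirmed eIF4A3 depletion.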